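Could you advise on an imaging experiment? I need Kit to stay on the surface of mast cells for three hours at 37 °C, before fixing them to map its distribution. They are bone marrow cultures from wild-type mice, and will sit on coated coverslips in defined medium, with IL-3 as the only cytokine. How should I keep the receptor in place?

Requests like this often lead to blocking one uptake pathway, and the danger is that cargo then leaves by another. Constitutively active Kit is continually internalised, and inhibiting clathrin alone can deplete it within three hours, probably by rerouting it through rafts. The evidence is mixed across labs, so people studying that mutant should test 50 µM Pitstop 2 with and without 1 µg/mL filipin, and check the mature band.

For that problem to arise, though, something must be driving the receptor inward. Your Kit is wild type, and your medium lacks its ligand, stem cell factor. IL-3 acts through a different receptor. Under those conditions Kit already stays at the plasma membrane.

Leave the cells in that medium for the three hours, with no inhibitors, then fix in 4% paraformaldehyde for 20 minutes and stain as usual.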